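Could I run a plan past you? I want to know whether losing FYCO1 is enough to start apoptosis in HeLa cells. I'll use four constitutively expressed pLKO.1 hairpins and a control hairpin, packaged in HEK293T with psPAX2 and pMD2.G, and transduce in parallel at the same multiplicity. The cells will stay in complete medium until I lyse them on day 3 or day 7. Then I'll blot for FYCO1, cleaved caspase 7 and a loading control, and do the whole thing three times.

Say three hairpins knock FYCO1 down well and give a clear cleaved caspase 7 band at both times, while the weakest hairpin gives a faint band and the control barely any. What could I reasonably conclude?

Let's ask what else could activate caspase 7 here. Lentiviral delivery can stress cells, but our control receives the same vector at the same multiplicity and shows barely any cleavage. The weak hairpin also goes through delivery and gives only a faint band. Could transduction be a necessary second hit? We can't strictly exclude that, but acute delivery stress should have largely faded by day 7, when cleavage is still clear. It is unlikely to be driving the result.

Next we consider off-target toxicity, which is common with individual hairpins. Here we would need three different sequences to cause it independently, while the fourth happened to be both less toxic and worse at knockdown. A shared effect on FYCO1 is much simpler, and rescue with hairpin-resistant FYCO1 would strengthen that further.

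We can therefore reasonably conclude that depleting FYCO1 is enough to activate apoptotic caspase signalling in HeLa cells in complete medium, without an added death stimulus, and that the response tracks the depth of knockdown. The blot doesn't tell us what fraction of cells die or which upstream pathway is responsible. Annexin V staining would let us put a number on the dying fraction.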